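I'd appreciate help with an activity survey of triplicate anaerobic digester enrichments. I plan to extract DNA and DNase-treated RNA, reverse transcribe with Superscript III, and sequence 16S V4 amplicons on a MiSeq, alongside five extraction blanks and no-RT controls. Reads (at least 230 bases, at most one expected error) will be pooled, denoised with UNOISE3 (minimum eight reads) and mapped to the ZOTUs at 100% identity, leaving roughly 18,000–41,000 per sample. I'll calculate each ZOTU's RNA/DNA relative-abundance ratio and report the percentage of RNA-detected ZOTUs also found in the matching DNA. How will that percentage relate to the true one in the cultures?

Every organism making rRNA also carries the gene, so the true overlap should be essentially 100%. The measured overlap can fall below that if errors create RNA-only sequences or if real genes escape detection.

Reverse transcription errors, at very roughly one per 10,000 to 30,000 bases, would affect about 1 to 2% of V4 copies. These are spread over some 750 possible substitutions, so a parent with 10,000 reads yields well under one read of a typical variant. Even a hotspot reaching eight pooled reads would normally be absorbed by UNOISE3, which treats a one-base variant below about an eighth of its parent's abundance as an error. Exact mapping discards erroneous reads, costing some depth but creating few phantoms.

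Sampling matters much more. At 18,000 to 41,000 reads, one read represents about 0.002 to 0.006% of a library. The eight-read threshold applies to the pooled data, so a ZOTU can count as detected in an individual RNA sample with just one or two reads. At 30,000 reads, a taxon making up 0.003% of the DNA is missed about 40% of the time, and one at 0.01% about 5% of the time. A ribosome-rich taxon at 0.02% of RNA but 0.002% of DNA gives six expected RNA reads, yet is absent from the DNA library more than half the time. Even enrichments usually have a substantial rare tail, and each rare ZOTU counts as much as a dominant one. If a third of the ZOTUs had a 40% chance of being missed, overlap would fall to about 87%.

The reported percentage will therefore underestimate the true one, plausibly by ten to a few tens of points, mainly through undersampling. It should be presented as detection overlap at a stated depth, compared with the overlap between repeat DNA libraries, and recalculated at increasing RNA abundance thresholds, where it should approach 100%. Ratios should be restricted to ZOTUs with adequate counts in both libraries.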